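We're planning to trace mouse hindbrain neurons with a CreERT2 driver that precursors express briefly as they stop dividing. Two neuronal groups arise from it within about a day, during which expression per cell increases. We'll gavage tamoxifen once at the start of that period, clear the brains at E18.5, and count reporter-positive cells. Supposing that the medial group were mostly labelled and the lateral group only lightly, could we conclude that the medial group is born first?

That inference treats the declining drug as the only thing that changes, yet the cells' capacity to respond is moving the other way. When the two trends oppose each other, the group that comes second can finish with more label than the group you aimed at.

Tamoxifen can act for 24 hours or more, enough to reach both your groups. With T-CreERT2 in the primitive streak, early dosing favours the later cardiac cohort about threefold, probably because the driver is stronger by then. I can only suspect this for your line, but your medial neurons might be the younger ones, and you'd publish the order backwards.

So that result wouldn't settle it, because recombination can reflect each cohort's Cre supply as well as when you dose. Stain early and late embryos together for the oestrogen receptor domain, at the same interval after gavage, and quantify nuclear signal under identical settings. Don't just dose earlier, which may leave very few labelled cells. Use two-hour matings, delay the dose by a few hours in each successive litter, and compare the two labelled fractions within each brain. Call the medial group older only if it loses its label while the lateral group can still be marked.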